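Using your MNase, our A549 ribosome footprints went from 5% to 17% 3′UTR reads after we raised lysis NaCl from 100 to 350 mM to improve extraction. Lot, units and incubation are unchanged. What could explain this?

The most likely cause is the extra salt, assuming it carried into the digest. 3′UTR footprints tolerate high salt but are lost to digestion more readily than CDS footprints, and 350 mM NaCl probably preserves them by slowing MNase. The effect varies between labs and the mechanism is unproven, so check it with the split digest below.

- Milder digestion usually gives longer, broader CDS footprints and residual disomes on a gradient. Expect the 3′UTR fragments to be shorter than CDS footprints and to continue past downstream stops. They can be ribosome-associated without representing translation. To reduce them, dilute or desalt to 100 mM NaCl before digestion, maintaining magnesium and calcium concentrations, or titrate MNase upward.
- Better extraction may have added RNA and protein-bound transcripts, lowering the enzyme-to-RNA ratio and adding background. Look for higher RNA yield, more intronic reads or sharp UTR peaks, and dose MNase per microgram of RNA.
- Less likely, high salt may have let ribosomes slide past stop codons or changed which complexes you recover. Sliding would give ribosome-sized reads just downstream of a weakened stop peak, and calls for lower salt at lysis.

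To separate these, split one 350 mM lysate and digest half as it is and half adjusted to 100 mM, alongside a 100 mM lysate. Match RNA concentration and enzyme dose, then sequence shallowly. If lowering the salt restores about 5%, the digestion conditions were responsible and you can keep your extraction. Otherwise, return to lysis at 100 to 150 mM and improve yield with 1% Triton X-100 and a few needle passes, then recheck, since switching to Triton can itself raise the 3′UTR share. Avoid comparing UTR occupancy between the two existing sets of libraries.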